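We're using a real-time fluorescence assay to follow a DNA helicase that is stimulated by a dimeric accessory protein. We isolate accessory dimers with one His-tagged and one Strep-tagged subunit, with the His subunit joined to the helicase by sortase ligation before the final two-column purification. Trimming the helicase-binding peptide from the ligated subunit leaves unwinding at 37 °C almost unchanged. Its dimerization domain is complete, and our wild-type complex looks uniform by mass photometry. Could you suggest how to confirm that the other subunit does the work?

Your priority is to weigh the trimmed complex, because the wild-type measurement cannot speak for it. The missing peptide may have held the assembly together. If the Strep subunit now escapes, it can form fully wild-type dimers that may stimulate the helicase and disguise the loss. Joining the proteins with sortase does nothing to prevent this.

1. Add the reciprocal and double deletions, with helicase alone and an unligated mixture for reference.
2. Hold each complex at 37 °C in unwinding buffer for the length of an assay, then run size exclusion with multiangle light scattering at that temperature. Search for liberated accessory dimer and complexes of roughly doubled mass.
3. Titrate wild-type accessory dimer into the double deletion. Rescue is only a possibility in your system, and faster unwinding would show that it is feasible.
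4. Credit the Strep subunit only if your active mutant remains one correctly sized species. If it splits, its unwinding rate cannot show that the peptide is unnecessary, and the assignment must rest on whichever constructs stay whole.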